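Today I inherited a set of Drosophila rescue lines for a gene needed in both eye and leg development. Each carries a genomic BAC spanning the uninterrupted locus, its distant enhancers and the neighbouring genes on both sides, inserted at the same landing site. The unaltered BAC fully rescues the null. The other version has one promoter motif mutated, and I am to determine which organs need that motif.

I would worry about exaggerating the motif's role if an enhancer had been trimmed to its core, because a barely adequate construct can fail after a modest further loss. These BACs retain the native flanks and spacing, and the control rescues fully, so that concern does not apply. I will use the existing lines, cross both into the null background and compare the fractions of flies with normal eyes and with normal legs separately. Wherever rescue fails, I will report that the motif is required for that organ in this transgene.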